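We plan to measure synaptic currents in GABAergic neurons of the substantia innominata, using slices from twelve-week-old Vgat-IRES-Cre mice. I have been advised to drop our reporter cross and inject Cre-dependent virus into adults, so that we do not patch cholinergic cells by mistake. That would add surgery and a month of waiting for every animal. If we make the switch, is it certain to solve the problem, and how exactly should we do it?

It largely solves the problem, though it does not guarantee every cell. In this part of the mouse brain, a Vgat-IRES-Cre cross can label the majority of cholinergic neurons, while adult injection labels very few. That comparison stands on a small base, namely one reporter, ZsGreen, in your region and the horizontal diagonal band. It is enough to justify switching.

Virus reports Cre activity only from injection onward, whereas the cross keeps a record from the whole of life. The unwanted label probably dates from development. There is no need to abandon crosses generally, as those made with ChAT-Cre are usually about as selective as virus.

Start with a pilot injection to settle the coordinates. Then take eight-week-old driver mice without the reporter and inject 30 nl of Cre-dependent AAV on one side. Serotype 10 at about 1 × 10^12 genomes/ml is a workable starting point. Your control cells should be virally labeled too, with a vector carrying only the fluorophore, since controls from the cross would bring the mixed population back.

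Give the same injection to Cre-negative littermates. An absence of fluorescence in them shows that the vector needs Cre, but it cannot tell you which cells are labeled in your experimental mice.

For that you need a stain, particularly as labeling varies from one lab to another. Four weeks after surgery, cut 40 µm sections through the substantia innominata of a few injected animals and incubate them overnight in goat anti-ChAT (AB144) at 1:2,000. Count how many fluorescent cells are ChAT-positive.

You should find only the occasional one. Once you have seen that, take the remaining mice at twelve weeks, prepare 250 µm coronal slices in ice-cold NMDG solution, and record your synaptic currents from virus-labeled cells with 0.5% biocytin in the pipette.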